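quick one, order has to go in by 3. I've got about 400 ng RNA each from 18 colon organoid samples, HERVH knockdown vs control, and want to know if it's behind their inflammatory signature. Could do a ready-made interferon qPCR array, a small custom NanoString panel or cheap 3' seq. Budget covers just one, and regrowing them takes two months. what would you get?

I'd get the 3' seq. With a two-month regrow, you want the option that still tells you something if the signature turns out to be driven by NF-kB or a shift in differentiation. An interferon array would largely miss those, and NanoString limits you to genes you pick this afternoon.

Send about 100 to 200 ng of DNase-treated RNA per sample, after confirming the provider's minimum, and keep the rest at -80. Ask for around 5 million reads each, UMIs if offered, reads of 75 to 100 bases and the raw FASTQ files. Have all 18 prepared in one batch, with knockdowns and controls mixed across the plate.

The catch is that 3' seq measures HERVH itself poorly, especially individual loci. Use about 50 ng of your reserve to confirm knockdown by RT-qPCR, with no-RT controls because even a little genomic DNA amplifies well with repeat primers.

In the analysis, pair samples by donor or line and test your existing signature as a gene set, defined before you see the data. If it falls with knockdown, ideally with two independent hairpins or guides, that's good evidence HERVH contributes, though perhaps indirectly. Silencing one ERV family may lower unrelated ones, so get rough family-level counts from the FASTQs, keeping multimapping reads, and confirm any drops by RT-qPCR. If others fall too, the effect may not be down to HERVH alone. Check stem cell and proliferation markers too, since a change in cell composition could look similar.

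I'd only switch to NanoString if the RNA is badly degraded, or if the signature is a settled few dozen genes and that's all you need. If you haven't checked integrity, order the sequencing now and ask them to run QC and contact you before making libraries.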